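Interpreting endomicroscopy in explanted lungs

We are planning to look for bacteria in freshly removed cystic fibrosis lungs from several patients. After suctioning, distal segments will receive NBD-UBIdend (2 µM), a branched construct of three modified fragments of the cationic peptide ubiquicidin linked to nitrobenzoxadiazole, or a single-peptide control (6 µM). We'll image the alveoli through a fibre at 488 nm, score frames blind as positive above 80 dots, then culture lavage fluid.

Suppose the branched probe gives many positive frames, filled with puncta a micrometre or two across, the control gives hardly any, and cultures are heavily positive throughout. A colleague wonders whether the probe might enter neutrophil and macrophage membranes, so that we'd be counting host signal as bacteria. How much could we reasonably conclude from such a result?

Host labelling has to be judged by size and number. Neutrophils and macrophages are roughly 10–20 µm across, about ten times the diameter of the puncta and a hundred times their area. Even with the fibre's limited resolution, labelled membranes should appear as cell-sized blobs or rings. Granules or debris could give smaller spots, but would need to supply over 80 separate dots in many frames, and intracellular granules would cluster within cells. The cationic peptide also favours anionic bacterial surfaces over the largely neutral outer leaflet of intact host cells. Dead cells may contribute some signal, but are unlikely to dominate this pattern.

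The control supplies the same amount of peptide, since three arms at 2 µM equal 6 µM. Its near-negative result argues against autofluorescence and simple dye partitioning, although weaker binding or faster degradation means it cannot exclude all host binding by the trimer. Heavy growth independently confirms that bacteria are plentiful.

The reasonable conclusion is that the branched probe detects bacteria in situ in these lungs and outperforms the single peptide. The result does not identify every dot, establish species or viability, or measure diagnostic specificity, which would require inflamed, culture-negative segments.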